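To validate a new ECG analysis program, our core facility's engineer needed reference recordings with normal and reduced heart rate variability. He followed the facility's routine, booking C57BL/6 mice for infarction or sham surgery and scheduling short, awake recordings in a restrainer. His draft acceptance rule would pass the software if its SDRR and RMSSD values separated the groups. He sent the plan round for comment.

Correct software could fail this test, because restraint leaves C57BL/6 mice with little variability for an infarct to remove. A better candidate for the positive control is the C57BL/6 × 129/Sv F1 hybrid, whose baseline is roughly three- to fourfold higher and can decline by 60–80%.

That advantage is not consistent across laboratories. He should acclimatise both backgrounds, record ten minutes on the facility's rig, and choose hybrids only if manually verified RR intervals confirm severalfold greater variability. He should allow for losing about half to infarction and verify the decline against shams before judging the program.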